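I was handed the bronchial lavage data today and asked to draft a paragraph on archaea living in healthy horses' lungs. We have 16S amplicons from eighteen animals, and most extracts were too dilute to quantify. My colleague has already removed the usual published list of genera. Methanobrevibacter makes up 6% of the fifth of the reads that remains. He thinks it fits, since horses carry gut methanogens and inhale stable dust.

With so little DNA, I need to know what the procedure itself contributed. Methanogens can appear in extraction blanks, and a list assembled from bacterial work would leave them untouched. The dust explanation would sound equally good either way.

Nor does 6% reassure me. Removing 80% of the reads multiplied the survivors by 1/(1 − 0.8), or five, so we started at 1.2%.

I will ask for saline rinses of the scope, extraction blanks, and no-template reactions, all sequenced with the primers that detected these archaea, however empty the gel looks. Then I will compare counts and prevalence of exact variants in the unfiltered table. If a blank matches, I will check for spillover from rich samples on the same run.

Variants that recur in horses and are missing from controls probably came from the airway, although inhaled DNA need not mean growth there. Variants similarly represented in controls are possible contaminants. If nobody kept controls, leftover reagents from the same lots offer a partial check, and my paragraph will call the origin unresolved.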